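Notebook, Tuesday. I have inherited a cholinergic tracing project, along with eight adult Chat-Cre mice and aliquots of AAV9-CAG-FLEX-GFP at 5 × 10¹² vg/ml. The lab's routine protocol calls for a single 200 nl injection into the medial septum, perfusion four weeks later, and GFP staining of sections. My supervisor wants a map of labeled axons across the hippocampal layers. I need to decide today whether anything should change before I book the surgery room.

I should run the protocol as written, at the usual titer and volume. The dose is 5 × 10¹² × 200 × 10⁻⁶, or 1 × 10⁹ vg per mouse.

That figure would worry me if the pipette were going into the ventrolateral medulla, as it does for nucleus ambiguus tracing. AAV there has been reported to make mice suddenly ill two to three weeks later, before the tracing period ends. Nobody knows why, though the local circuits support breathing, swallowing and blood pressure. For that target, I would dilute to around 1–2 × 10¹² vg/ml and place 50 nl at each of three sites.

My target is the medial septum, far away in the forebrain. Sharing a Cre line and a vector with ambiguus experiments is no reason to borrow their dosing, and cutting an established dose could simply leave me with a sparser map.

I will book the room, give normal postoperative care and perfuse at four weeks. Before measuring hippocampal fibers, I will confirm that the GFP-positive cell bodies lie in the septum and stain for ChAT.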